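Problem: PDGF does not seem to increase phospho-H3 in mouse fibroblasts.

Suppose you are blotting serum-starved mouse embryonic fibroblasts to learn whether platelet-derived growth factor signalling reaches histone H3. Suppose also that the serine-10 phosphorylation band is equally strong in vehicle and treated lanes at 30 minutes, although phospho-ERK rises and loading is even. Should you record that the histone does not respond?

Most people would first run a mitotic extract and a phosphatase-treated sample. These show that the antibody detects a phosphorylated form, but cannot show that it detects every form.

In starved human IMR90 fibroblasts, the increase detectable after 30 minutes of EGF is on H3 that is also dimethylated at lysine 9, which the conventional antibody Active Motif 39253 cannot bind. That form isn't established as the main response in mouse cells. Results also vary by lab, with some detecting H3S10ph induction in fibroblasts, so examine your cultures directly.

Add an H3K9me2S10ph antibody, such as Millipore 05-1354, and test both reagents against spots of unmodified, K9me2, S10ph and K9me2S10ph peptide. Then run the same replicate vehicle and PDGF lysates with each. Make sure cell cycle profiles agree, as mitotic cells can swamp the signal. Correct for loading and express each mark against its own vehicle average.

If the dual mark alone goes up, your original probe was missing the response. If neither does, record no detectable bulk change in either form at 30 minutes.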